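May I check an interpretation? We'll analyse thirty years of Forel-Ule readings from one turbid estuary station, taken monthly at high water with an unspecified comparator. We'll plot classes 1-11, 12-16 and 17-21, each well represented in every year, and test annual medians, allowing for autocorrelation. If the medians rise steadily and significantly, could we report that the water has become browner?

Tidal state would be most people's first question, but you always sample at high water. An unnamed comparator raises another possibility, since extending an instrument's range can raise readings without any change in the water. Older surveys may have used only the Forel set (1-11), adding the Ule set (12-21) unannounced. That is why turbid years with almost no readings of 12 or more may need excluding.

That explanation requires a period when the upper classes were unavailable. Both of your upper bands are well represented every year, which a Forel set alone couldn't produce.

Keep all thirty years and run the test as planned. A steady, significant rise would support browning at that station, so report it with its slope and confidence interval.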